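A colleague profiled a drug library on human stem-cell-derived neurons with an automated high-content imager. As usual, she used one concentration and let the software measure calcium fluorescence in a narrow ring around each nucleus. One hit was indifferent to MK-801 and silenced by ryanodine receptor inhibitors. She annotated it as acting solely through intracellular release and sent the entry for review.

The annotation goes beyond the evidence. Perinuclear rings sample store-rich cytoplasm and exclude dendrites, where most NMDA receptors lie, so both inhibitors could behave this way despite considerable influx. Resegment the images to obtain baseline-normalized traces for cell bodies, neurites alone, and the entire cellular field. Retest the hit and inhibitors over a dilution series. Even if MK-801 still appears inactive, assay ⁴⁵Ca uptake with and without it, correcting for inhibitor-only wells. Until then, the entry should read, "The somatic response needs stores; NMDA receptor influx has not been excluded."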